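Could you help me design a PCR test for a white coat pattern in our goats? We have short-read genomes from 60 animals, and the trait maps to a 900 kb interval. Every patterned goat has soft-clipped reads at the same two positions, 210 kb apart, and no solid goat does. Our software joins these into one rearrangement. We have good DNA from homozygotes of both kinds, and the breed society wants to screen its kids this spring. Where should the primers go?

Establish the allele before ordering screening primers, because the predicted junction may not exist. If patterned goats carry DNA missing from the reference, its reads can settle on a short repeat at an intact site. That cluster would be just as sharp and just as well associated.

1. List every cluster in the interval, including mate and supplementary positions. Search the aligned and clipped portions against the genome for shared repeats or unmatched sequence.
2. Most importantly, amplify across each site separately in both kinds of homozygote, using long-range PCR from cleanly aligned flanks. Allow for products far longer than predicted, and sequence them with long reads. A site matching the reference in patterned goats is probably intact.
3. Build the variant's consensus, polish it with short reads, and splice it into the reference where its flanks belong.
4. Remap all 60 goats. Both clusters should vanish. Any survivor suggests misassembly or another variant.
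5. Design short amplicons for a verified junction and for the solid allele, then check them on known homozygotes and heterozygotes before screening kids.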